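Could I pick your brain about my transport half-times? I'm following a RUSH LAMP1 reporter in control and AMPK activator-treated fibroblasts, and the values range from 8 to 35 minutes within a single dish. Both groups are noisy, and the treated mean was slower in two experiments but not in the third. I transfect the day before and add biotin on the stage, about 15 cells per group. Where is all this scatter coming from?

My best bet is variable expression from the transient transfection. Cells get very different amounts of reporter, and high expressers can saturate ER export. Plot half-time against pre-biotin fluorescence in your existing movies, which should show quickly whether that's the cause.

1. If brighter cells are slower, expression is the problem. Use less DNA and apply the same predefined brightness window to both groups. The lasting fix is a stable lentiviral line sorted for low, uniform expression.
2. If half-time tracks position or distance from the pipette, suspect biotin mixing. Add an equal volume of prewarmed 80 µM biotin for 40 µM final, keeping the drug concentration constant. Check the temperature in the dish too, as it can shift results between days.
3. If the odd cells have noisy or drifting curves, suspect the measurement. LAMP1 leaves the Golgi while more is arriving, and nearby endosomes can contaminate the outline. Use a Golgi marker as the mask, divide by whole-cell fluorescence, and fit only the rising phase, imaging every 30 to 60 seconds.
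4. If the fast cells have Golgi or punctate signal before biotin, retention is leaking. Exclude those cells and add avidin during expression, washing it out before release.

Some spread will remain, because individual cells really do differ. With this much scatter and 15 cells per group, a modest effect could easily vanish in one experiment out of three, so the third run doesn't rule it out.

Next time, I'd collect 40 to 50 cells per group across several fields, in four or five independent experiments, alternating which group goes first. Compare the paired experiment medians instead of pooling cells. Keep pretreatment time and confluence fixed, and blot a parallel dish for phospho-ACC each time, so you know AMPK was activated.

If live imaging can't deliver those numbers, fix coverslips at 0, 10, 20, 30 and 45 minutes and measure hundreds of cells automatically.

If a delay holds up, confirm it with a biotin-independent release system before attributing it to transport, since RUSH half-times also include biotin uptake and unhooking, which the drug might affect.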